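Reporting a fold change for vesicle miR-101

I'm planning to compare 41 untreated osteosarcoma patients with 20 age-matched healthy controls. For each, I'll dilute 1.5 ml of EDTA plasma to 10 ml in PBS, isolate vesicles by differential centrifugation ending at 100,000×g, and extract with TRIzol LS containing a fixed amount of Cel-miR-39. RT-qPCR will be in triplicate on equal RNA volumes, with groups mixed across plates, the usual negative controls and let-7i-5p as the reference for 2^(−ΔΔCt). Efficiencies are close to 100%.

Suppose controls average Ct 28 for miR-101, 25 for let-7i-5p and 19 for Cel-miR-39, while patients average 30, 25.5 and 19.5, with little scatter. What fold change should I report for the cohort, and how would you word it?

Let's put the differences on the board first. In controls, miR-101 minus let-7i-5p is 28 − 25 = 3, and in patients it is 30 − 25.5 = 4.5. That gives us a ΔΔCt of 1.5 and a ratio of 0.35.

Now we ask whether let-7i-5p itself changes with disease. To create the whole effect, it would need to be about 2.8-fold higher in patients. We can check against the spike-in, since plasma and RNA volumes are fixed. The gap between let-7i-5p and Cel-miR-39 is six cycles in both groups, so the reference is stable per volume of plasma processed. Normalising miR-101 directly to the spike gives us 9 and 10.5, the same 1.5-cycle difference.

We should also ask whether technical losses really cancel. Both references come up half a cycle later in patients, which suggests slightly lower extraction recovery or reverse transcription yield. That is why the raw fourfold difference overstates the change. The spike goes in after centrifugation and cannot see vesicle losses, but let-7i-5p can, and they agree. Hiding a substantial recovery difference would take a coincidentally equal and opposite change in let-7i-5p, which is unlikely.

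We can therefore report a fold change of 0.35, with a confidence interval calculated from the individual ΔCt values. I would write: "In plasma vesicle preparations, miR-101 normalised to let-7i-5p was approximately 2.8-fold lower in 41 untreated osteosarcoma patients than in 20 age-matched healthy controls (relative level 0.35, a 65% reduction). Normalisation to spiked Cel-miR-39 gave the same result."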